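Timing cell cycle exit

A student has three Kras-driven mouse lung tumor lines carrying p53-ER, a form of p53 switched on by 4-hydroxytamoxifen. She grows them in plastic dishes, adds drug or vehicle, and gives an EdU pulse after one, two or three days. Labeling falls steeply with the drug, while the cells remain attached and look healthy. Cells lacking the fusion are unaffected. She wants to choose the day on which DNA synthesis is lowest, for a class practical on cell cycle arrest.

The endpoint here is arrest alone, which monolayers detect adequately. Culture format becomes a concern when the question is whether p53 would kill cells in a tumor, because plastic can conceal apoptosis that appears in 3D Matrigel. Reports on that effect vary, so anyone asking about killing should compare both formats. This student is making no claim about death, and her dishes will serve. She should calculate the EdU-positive fraction for each day, compare it with the matching vehicle control, and choose the day with the lowest labeling across her lines.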